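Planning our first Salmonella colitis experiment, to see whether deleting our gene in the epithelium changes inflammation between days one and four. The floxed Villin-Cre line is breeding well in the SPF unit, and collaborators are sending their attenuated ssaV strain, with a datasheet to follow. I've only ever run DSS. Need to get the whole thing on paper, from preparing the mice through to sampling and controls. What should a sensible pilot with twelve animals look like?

Use ampicillin pretreatment, if the strain is resistant, in sex-matched, co-housed littermates aged 8 to 12 weeks. Depending on the microbiota, streptomycin can leave mice well colonized by ssaV mutants yet barely inflamed on day one, hiding a genotype effect. Take six Cre-positive and six Cre-negative floxed mice, infecting four of each and giving two antibiotic and PBS only. This estimates variability but detects only large effects.

1. Secure animal and BSL-2 approvals, and check the datasheet for ampicillin resistance, since residual drug can suppress a sensitive strain. If it is absent, ask for an existing resistant version or pilot 20 mg streptomycin. SL1344 derivatives are streptomycin resistant, whereas 14028 derivatives usually need another antibiotic matched to their marker.
2. On day minus one, collect baseline feces, fast four hours, and gavage 20 mg ampicillin sodium salt in 50 µL sterile water.
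3. Grow bacteria overnight in LB with 0.3 M NaCl, subculture 1:20 for four hours, and wash in PBS.
4. At 24 hours after pretreatment, following another four-hour fast, gavage 5 × 10^7 CFU in 100 µL. Back-plate the inoculum.
5. Record weight, clinical score, fecal CFU and lipocalin-2 daily, with agreed humane endpoints, typically 15 to 20% weight loss or marked illness. Colonies differ, so check that day-one lipocalin-2 is well above 200 ng/g in infected Cre-negative mice.
6. On day four, weigh the cecum and plate its contents, mesenteric nodes and spleen. Save tissue for blinded histology, cytokine qPCR and confirmation of deletion.

Unlike DSS, this mainly affects the cecum, often with little weight loss. Inflammation with ssaV mutants can wane by day four, particularly after streptomycin, so move necropsy to day two if early histology matters more than the time course.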